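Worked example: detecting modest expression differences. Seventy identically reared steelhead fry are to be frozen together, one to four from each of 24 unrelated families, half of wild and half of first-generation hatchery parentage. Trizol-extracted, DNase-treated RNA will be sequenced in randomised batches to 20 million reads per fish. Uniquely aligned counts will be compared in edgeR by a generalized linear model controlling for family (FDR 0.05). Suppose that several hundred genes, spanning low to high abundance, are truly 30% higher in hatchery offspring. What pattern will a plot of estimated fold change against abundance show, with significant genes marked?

A 30% increase starts as 0.38 on the log2 scale. Extraction losses shared by both groups cancel, randomisation spreads batch effects, and several hundred modest changes barely disturb normalisation. Unique alignment discards reads from similar salmonid duplicates, which moves those genes towards lower counts but generally preserves their ratios.

At the modelling step, siblings share variation. With about three per family and a plausible correlation of 0.1 to 0.2, ignoring this would understate standard errors by roughly 10 to 20%. That could add borderline false positives, but would not manufacture the main pattern across twelve families per group. Because family is nested within origin, a fixed family term needs a contrast of family averages and still tests against within-family noise, so confirm the gene list using counts summed by family.

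Counting noise then decides which true changes get left behind. Assuming about 25% biological variation, the standard error is roughly 0.1 log2 units for well-counted genes, and approaches 0.2 at five reads per fish.

You should therefore see a funnel centred on zero, wide at low abundance and narrowing to a steady band. Significant genes will lie mostly above zero, clustered near 0.4 at moderate and high abundance. At low abundance, most true changes will be missed, and those marked will show inflated estimates, roughly 0.6 or more, because only upward fluctuations pass the threshold. The significant points will thus curve upward towards the left even though the true effect is the same throughout.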